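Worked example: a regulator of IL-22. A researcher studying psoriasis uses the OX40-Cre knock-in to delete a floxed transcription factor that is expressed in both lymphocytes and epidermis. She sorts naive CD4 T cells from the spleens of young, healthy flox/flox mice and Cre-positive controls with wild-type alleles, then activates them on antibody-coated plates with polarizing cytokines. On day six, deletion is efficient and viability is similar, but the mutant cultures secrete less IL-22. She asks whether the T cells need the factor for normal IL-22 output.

The first question for any conditional knockout is which recombined cells can influence the measurement. OX40-Cre acts in much of the normal epidermis and in hair follicles, as well as in activated and regulatory T cells. When the readout comes from the skin or draining nodes of an intact animal, mutant keratinocytes can produce an apparent T cell phenotype. Such experiments call for marrow chimeras or T cell transfer into hosts lacking Cre.

Here, however, the measurement comes from purified T cells activated in a dish. The wells contain no keratinocytes, and the starting cells were naive cells from healthy spleens, so they were not responding to diseased skin. Transplantation is unnecessary, and the ordinary comparison is appropriate.

The researcher should replate equal numbers of live cells, restimulate them and compare IL-22 secretion between genotypes. Each donor mouse counts as one replicate, with its wells averaged. Her controls already account for Cre expression and for the modified Tnfrsf4 locus. A consistent reduction supports the conclusion that T cells need the factor for normal IL-22 production under these culture conditions.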